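Reading quickly, I would have taken unchanged binding to mean that a protein ignores a methyl group on its DNA. Yet swapping thymine for uracil, which removes that methyl, can barely alter affinity even where the group matters, probably because the complex rearranges and recovers energy elsewhere. The broader point is that a total can hold steady while the means of reaching it change.

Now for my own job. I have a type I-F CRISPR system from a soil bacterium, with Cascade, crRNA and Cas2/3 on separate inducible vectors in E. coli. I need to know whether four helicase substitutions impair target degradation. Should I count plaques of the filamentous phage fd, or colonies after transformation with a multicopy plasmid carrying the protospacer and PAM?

A plaque count is another such total. My substitutions correspond to the missing methyl, protection to affinity, and Cascade's grip on the target to whatever makes up the loss. Nothing even needs to rearrange, since Cascade binds anyway. I could end up calling essential residues dispensable.

In a characterised type I-F1 system, Cascade suppresses M13 plaques without Cas2/3, so equally protective mutants needn't be active. Phage fd is a close relative, but my system is different, so this remains a suspicion. Plating fd on Cascade with and without Cas2/3 would settle it.

I'll take the plasmid route, scoring non-target over target colonies per microgram in three independent experiments. Since Cascade alone partly interferes with plasmids in the known system, I'll run it beside wild type, check that the two separate clearly, and count only interference above Cascade's as the mutants' work.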